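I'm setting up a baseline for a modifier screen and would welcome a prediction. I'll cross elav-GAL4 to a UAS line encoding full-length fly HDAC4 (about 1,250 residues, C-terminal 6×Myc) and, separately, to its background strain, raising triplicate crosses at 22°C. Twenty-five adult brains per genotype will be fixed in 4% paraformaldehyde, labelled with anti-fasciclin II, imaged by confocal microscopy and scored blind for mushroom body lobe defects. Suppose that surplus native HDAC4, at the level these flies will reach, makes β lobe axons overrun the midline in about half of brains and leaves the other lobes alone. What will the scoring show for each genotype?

The main thing your background cross cannot tell you is whether the tagged protein behaves like native HDAC4. If the baseline failed with clean controls, I would look there first, since the tag sits at the end that carries the nuclear export signal, and HDAC4's effects depend on its location. However, 6×Myc adds only roughly 80 flexible residues to about 1,250, removes no sequence and has no particular tendency to oligomerise. Export signals of this kind don't need a free C terminus, and the MEF2-binding and oligomerisation regions are in the N-terminal portion. The tag would have to alter activity or localisation substantially to change the phenotype, and nothing here suggests that it would.

The other possibility is that crossing axons go unseen, which would also leave the controls looking normal. But fasciclin II strongly labels α and β axons, and the β lobes normally stop short of the midline, so a bridge should be clear. Scoring individual optical sections will distinguish thin bridges from tips that merely overlap in projection. I would expect ambiguity in only a brain or two.

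You should therefore see β lobe midline crossing or fusion in about half of the elav-GAL4 > HDAC4-Myc brains, around 12 or 13 of 25, with roughly 8 to 17 compatible with sampling variation. Their α lobes and more faintly stained γ lobes should look normal. The driver-only brains should be essentially normal, with perhaps an occasional fusion. That baseline leaves room to detect both enhancers and suppressors.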